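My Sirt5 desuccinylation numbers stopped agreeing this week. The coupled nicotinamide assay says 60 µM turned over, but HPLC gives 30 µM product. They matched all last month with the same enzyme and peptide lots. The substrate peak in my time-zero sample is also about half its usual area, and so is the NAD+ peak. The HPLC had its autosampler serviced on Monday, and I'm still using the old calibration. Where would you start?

Start with the autosampler, which is probably injecting about half the volume it used to. Substrate and NAD+ have both halved before any reaction, and the same factor would turn 60 µM product into your 30 µM.

Inject a known peptide standard three times and compare the areas with last month's.

- If they are consistently half, check the injection volume in the method, the installed loop, and whether the configured syringe size matches the hardware. Ask the engineer what was replaced.
- If they are low and scattered, suspect air or a leak. Purge the syringe and check the disturbed fittings. Try a fuller vial too, since the needle may now sit too high.
- If they are normal, look for an extra twofold dilution in your quench or sample preparation. Use your usual vial and fill volume for the standard so that you don't hide a needle depth problem.

Once it's fixed, recalibrate and reinject this week's samples. Meanwhile, you can probably rescue the existing runs by dividing product area by the sum of product and substrate areas, then multiplying by the starting peptide concentration. That cancels injection volume, provided the two peptides respond similarly, and should give about 60 µM. If it still gives 30 µM, check the coupled assay with a nicotinamide standard and a no-peptide blank.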